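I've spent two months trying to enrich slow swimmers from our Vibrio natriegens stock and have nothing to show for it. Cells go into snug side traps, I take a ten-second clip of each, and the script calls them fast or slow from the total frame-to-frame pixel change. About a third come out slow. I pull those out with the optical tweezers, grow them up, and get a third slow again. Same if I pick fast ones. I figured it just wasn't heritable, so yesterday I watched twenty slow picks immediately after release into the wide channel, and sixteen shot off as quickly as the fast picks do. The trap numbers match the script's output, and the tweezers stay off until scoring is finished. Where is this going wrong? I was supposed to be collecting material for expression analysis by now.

The likeliest fault is the scoring step. In a snug trap, a fast cell can wedge or alternate between vigorous motion and long slow spells, so ten seconds may capture only a passing state. That would give a third slow whichever cells you regrow. Sixteen of twenty swimming off normally means you have mostly been picking ordinary cells, so heritability remains untested.

- Confirm this by filming about twenty trapped cells for several minutes and scoring sliding 5-second windows. Cells visiting both levels show temporary states. Release, retrap and rescore any that stay slow, in case they were wedged.
- Select on speed in the wide channel instead, tracking each cell for several seconds, twice, before using the tweezers. Consistently slow cells may be far rarer than a third.
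- Regrow verified slow and fast picks, and compare their speeds at matched density.

Your four remaining cells could be slow or tweezer-damaged, so keep exposure brief. Hold off on expression analysis until the difference survives regrowth. If it doesn't, you'll need directly collected cells and a low-input method.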